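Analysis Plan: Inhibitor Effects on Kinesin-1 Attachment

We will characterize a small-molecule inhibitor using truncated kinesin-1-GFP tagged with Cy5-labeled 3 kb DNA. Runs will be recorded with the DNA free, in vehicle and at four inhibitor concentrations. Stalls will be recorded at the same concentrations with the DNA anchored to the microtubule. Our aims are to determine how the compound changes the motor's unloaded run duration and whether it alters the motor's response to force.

The tag is 3 kb of trailing DNA, a cargo that prolongs one truncated kinesin-1's runs about 1.5-fold, although that estimate is rough. Tagged runs alone therefore cannot be assumed to represent the motor.

At every dose, we will include untagged motors in the same two-color movies, across three independent chambers. Both classes will be fitted with one minimum duration, and we will bootstrap their ratio of means, adding runs where intervals are wide. Except where the ratio is tight around 1, we will present separate dose responses and express stall durations against both references.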